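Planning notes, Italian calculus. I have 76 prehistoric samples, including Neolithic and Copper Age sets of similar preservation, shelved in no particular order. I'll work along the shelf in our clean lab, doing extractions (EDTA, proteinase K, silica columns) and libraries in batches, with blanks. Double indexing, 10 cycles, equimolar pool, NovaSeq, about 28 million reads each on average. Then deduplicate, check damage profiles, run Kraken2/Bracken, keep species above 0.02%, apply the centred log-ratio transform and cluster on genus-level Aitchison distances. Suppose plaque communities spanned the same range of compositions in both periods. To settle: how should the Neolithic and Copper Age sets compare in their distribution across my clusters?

Let's start with what our tools expect. Kraken2 and Bracken were built around modern DNA, with reasonably long, accurate reads from organisms represented in the database. Calculus gives us short, deaminated fragments, some from poorly represented taxa and some from soil. We will therefore lose assignments unevenly across taxa, and our profiles will be distorted versions of the living plaque. To separate the periods, though, that distortion has to differ between them. With the same material, similar preservation and one pipeline, it should be largely shared, and our fragment lengths and damage profiles will let us check.

Next we might worry that batch or depth creates clusters. Aitchison distances are sensitive to rare taxa, so reagent contaminants or species flickering around the 0.02% cutoff could move samples, depending on how we replace zeros. But even if only a million reads were classified, that cutoff would represent 200 reads, so counting noise is modest outside unusually poor libraries. More importantly, a batch effect only mimics a period effect if batches line up with period. We are working along a shelf in no particular order, which should mix the periods across batches, and then pooling equimolarly. Even a technical cluster should draw from both sets. The blanks and a table of batch against cluster will help us recognise one.

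So, if the underlying compositions were alike, we should expect Neolithic and Copper Age samples to be intermingled, with each cluster containing them roughly in proportion to their overall numbers. If 40% of the samples from those two periods are Neolithic, we expect about that share in each cluster, with considerable chance scatter in small ones. We may well get clusters, since clustering will divide even a continuous gradient, but we should see no systematic association with period.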